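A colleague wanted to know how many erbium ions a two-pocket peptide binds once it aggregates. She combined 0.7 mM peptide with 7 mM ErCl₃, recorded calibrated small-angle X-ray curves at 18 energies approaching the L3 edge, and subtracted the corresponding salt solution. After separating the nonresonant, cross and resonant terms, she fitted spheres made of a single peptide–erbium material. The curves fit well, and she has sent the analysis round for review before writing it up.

The separation can stay, but the composition needs refitting. Her sphere has nowhere to put erbium except on the peptide. Any ErCl₃ concentrated inside the aggregates survives subtraction and can inflate the ratio by an order of magnitude, however good the fit looks.

She should use intermixed peptide·Erₓ (phase 1), ErCl₃ (phase 2) and water. For each solute, nᵢ = φᵢdᵢN_A/Mᵢ converts volume fraction, mass density and formula mass into number density. With Zᵢ electrons per formula, the contrast is Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³), and the erbium density is m = xn₁ + n₂.

Her three terms should then be fitted jointly to Δρ²P, ΔρmP and m²P, where P is the absolute-scale scattering factor for lognormal spheres. The number to publish is x, since m/n₁ puts the salt back in.

Because both phases share one shape, she should also profile chi-squared against x under different plausible density and fraction limits. If the minimum is shallow, she should rely on washed pellets, measuring erbium by ICP-OES and peptide by ultraviolet absorbance.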